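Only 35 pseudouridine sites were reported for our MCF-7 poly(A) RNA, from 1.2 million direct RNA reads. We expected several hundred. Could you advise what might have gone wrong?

My best bet is limited coverage combined with strict filtering. With 1.2 million reads, typically only a few thousand transcripts reach the 20 to 30 reads needed to test a site, and most mRNA pseudouridines have low occupancy. Published lists of several hundred often come from much deeper data.

I would check these in order:

1. Too few sites may have been testable. Count the mapped reads left after removing mitochondrial, ribosomal and calibration strand reads, then count how many published human sites have at least 20 reads. If few do, you need more depth. Around 10 million reads, usually one good PromethION flow cell, is a reasonable target.
2. The filters may be too strict. Ask for the unfiltered modkit pileup table and the cutoffs used. Recount at 20 reads and 10% modified, keeping the per-read probability threshold high, at around 0.9. If hundreds appear, filtering explains the shortfall, although some will be false positives.
3. The caller may not suit the chemistry. Ask whether U-to-C errors were used to call or confirm sites. That approach suited RNA002, but RNA004 often reads even fully modified sites as U, so requiring errors can discard real ones. This varies with sequence context and between labs, so compare mismatch with Dorado's calls at known sites. For RNA004, use Dorado's sup model and matching pseudouridine model, rebasecalling the POD5 files if needed, and score the modified fraction without a mismatch requirement.
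4. Processing may have lost calls. Confirm that the aligned BAM retains its MM and ML tags, that all files were merged, and that genome alignment was splice-aware. Sites should appear on both strands.

The quickest way to distinguish these is to inspect well-covered known sites, such as strong TRUB1 targets from published BID-seq data, or sites in residual rRNA. If they show clear modification, detection works, and depth or filtering is responsible. If they show none, revisit the calling and processing before buying another flow cell.

If more sequencing isn't possible, test only previously reported sites, or use targeted bisulfite sequencing for the genes you care about. For discovering new sites, include an unmodified in vitro transcribed control and subtract its false-positive rate for the 9-mer centred on each site, so that you can relax thresholds more safely.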